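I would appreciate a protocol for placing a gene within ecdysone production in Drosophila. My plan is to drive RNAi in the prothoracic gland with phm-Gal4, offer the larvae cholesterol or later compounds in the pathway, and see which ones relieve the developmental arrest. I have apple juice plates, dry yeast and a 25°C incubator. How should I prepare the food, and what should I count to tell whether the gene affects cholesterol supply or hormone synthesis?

Count third instars, and measure every precursor against ecdysone. When RNAi weakens the pathway broadly, cholesterol or 7-dehydrocholesterol gets most larvae to a small second instar, probably through residual pathway activity. Some arrive there unfed by any supplement, so calling that stage rescue can wrongly implicate supply.

1. Make each paste from 30 mg dry yeast, 57 µl water and 3 µl ethanol. Use plain ethanol for vehicle, or include 45 µg cholesterol, 200 µg 7-dehydrocholesterol or 100 µg ecdysone. If obtainable, add groups with 450 µg 5β-ketodiol and 280 µg 5β-ketotriol.
2. Raise 30 knockdown or control larvae per humidified plate at 25°C, in replicate. Include a cholesterol-trafficking knockdown such as npc1a. It is rescued by 40 µg/ml cholesterol in cornmeal, so check that your paste rescues it too.
3. Record furthest stage and body size on day 5, and keep following the cholesterol groups. Resolve any failure of ecdysone or the positive control before interpreting the rest.
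4. Compare third-instar fractions against replicate variation. A first summary worth trying is (precursor − vehicle)/(ecdysone − vehicle). Values near one indicate ecdysone-like rescue, though no cutoff is validated.

A jump from poor to efficient rescue points to a limiting step between two compounds, as with mld. Gradual improvement suggests broad weakening, as with vvl and kni. Check that these patterns carry over to your gene, bearing in mind that doses differ and that uptake, stability or sterol handling could contribute.

Before attributing a gradient to pathway-wide loss, repeat the feeding at matched doses and measure biosynthetic enzyme transcripts. Use 10–15 third-instar ring glands per sample, delaying RNAi until the second instar with temperature-sensitive Gal80.

Suspect supply if cholesterol restores normal development, and report extra small second instars as partial compensation that leaves the defect unlocated.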